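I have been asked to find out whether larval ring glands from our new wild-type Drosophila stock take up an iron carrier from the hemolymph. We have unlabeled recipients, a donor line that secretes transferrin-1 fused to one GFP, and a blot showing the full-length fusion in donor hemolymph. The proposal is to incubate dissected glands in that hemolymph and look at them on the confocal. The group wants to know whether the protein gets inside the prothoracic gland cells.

A fluorescence image counts tags, so the signal that accompanies a given amount of iron depends on tags per carrier divided by iron atoms per carrier. I should work that out before booking the microscope.

The ratio becomes a problem with ferritin. A cage holds up to 4,500 iron atoms and probably carries only a few GFPs, or roughly one tag per thousand atoms. GFP on its surface might also obstruct receptor binding. A dark gland would then be inconclusive, and I would have to test for rescue of iron-starved glands.

Our donors secrete tagged transferrin, though. Fly transferrin carries about one iron atom, so one GFP gives about 1:1, and this gland can take up the fusion visibly. Imaging suits the question, and I will go ahead as proposed.

1. I will collect hemolymph on ice from tagged donors and from untagged larvae of the same age.
2. I will dissect brain-ring gland complexes into Schneider's medium and discard any that are torn.
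3. I will divide them between the two kinds of hemolymph, using a short pilot time course to choose the incubation. The untagged group will define autofluorescence.
4. I will keep an extra tagged group on ice, where surface binding can occur but endocytosis largely stops.
5. I will wash, fix, counterstain the cell outlines, and collect confocal stacks at identical settings.
6. I will measure background-subtracted GFP inside the prothoracic gland cells, treat each animal as one replicate, and repeat with fresh hemolymph.

Internal puncta above both controls will mean that the cells take up transferrin. I will report it in those words, since brightness does not measure how much usable iron is released. Entry of the protein is what the group asked about, so no rescue assay is needed.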